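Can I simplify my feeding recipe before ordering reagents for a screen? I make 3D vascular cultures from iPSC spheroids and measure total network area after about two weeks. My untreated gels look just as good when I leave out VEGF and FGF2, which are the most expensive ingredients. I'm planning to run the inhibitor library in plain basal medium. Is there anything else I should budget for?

Budget for the factors in half your wells. They encourage sprouting out of spheroids, whereas networks otherwise assemble inside, and similar final controls can hide very different drug responses. Notch inhibition, for instance, can eliminate supplemented vessels while leaving basal area normal.

Run each inhibitor in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2, side by side. Give each medium its own vehicle wells and keep hits from either. This has little validation across lines, so try 20 µM DAPT in both media before committing the library.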